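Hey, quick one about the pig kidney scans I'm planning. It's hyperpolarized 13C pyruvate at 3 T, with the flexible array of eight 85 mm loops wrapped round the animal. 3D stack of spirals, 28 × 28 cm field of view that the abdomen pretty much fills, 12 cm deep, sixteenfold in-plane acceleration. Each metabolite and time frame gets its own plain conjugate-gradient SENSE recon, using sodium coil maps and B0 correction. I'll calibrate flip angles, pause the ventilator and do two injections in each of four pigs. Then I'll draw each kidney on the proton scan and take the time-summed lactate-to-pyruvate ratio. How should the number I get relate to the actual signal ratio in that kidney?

The step that decides this is the unfolding. Eight coils can separate at most eight overlapping signals, and in practice fewer, but you're accelerating sixteenfold in plane. The abdomen fills the field of view, so there's little empty space to exploit, and reconstructing each metabolite and frame separately adds no shared information. The problem is underdetermined even with perfect sodium maps and B0 correction. Conjugate gradients will still return an image, but with signal lost from the kidney and spiral aliasing spread across it.

Could that cancel in the ratio? It would if lactate and pyruvate had the same spatial distribution, but pyruvate is very bright in the aorta and other vessels, while lactate follows tissue metabolism. Each therefore gets different contamination. Summing frames won't remove it, and repeat injections can reproduce the same bias.

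So your number won't reliably track the true kidney ratio. My guess is that it will read low as vascular pyruvate leaks in, but the size and even the direction depend on geometry and phase. Drop to about twofold acceleration, perhaps threefold, trading spatial or temporal resolution as needed. Before scanning pigs, simulate your trajectory and coil maps with a bright aorta and known kidney ratios, and check that you recover them.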